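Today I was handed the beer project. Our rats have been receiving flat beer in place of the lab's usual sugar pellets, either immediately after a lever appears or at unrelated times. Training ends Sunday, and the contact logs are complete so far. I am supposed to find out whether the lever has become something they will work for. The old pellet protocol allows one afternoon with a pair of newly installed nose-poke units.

One afternoon is the part I need to change. Food cues commonly work that quickly in other laboratories, without any habituation being described, but beer contains ethanol. With ethanol cues, reinforcement can go undetected at first and show in just some later sessions, possibly only among sign-trackers. I will plan four daily tests. The delay comes from a single laboratory and may not extend to beer, so these tests will also check our timing.

On Sunday I will identify the sign-trackers from their lever engagement and write down my comparisons, including those rats against the other paired animals.

On Monday I will remove the drinking port and install both units. If I habituate, every rat gets a short visit with pokes recorded and no lever or beer, which keeps the contingency new and avoids extinguishing the cue. There is no established duration, so I would pilot one in which poking drops without stopping. Those counts would let me balance side preferences. Even then, I cannot count on an effect the next day.

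From Tuesday through Friday, I will test without beer. Each of the first three active pokes earns 2.5 seconds of lever, after which it takes two pokes on average, on a variable-ratio schedule. Inactive pokes earn nothing. Sessions end 30 minutes after the first active poke, or at 60 minutes if there is none.

My estimate is the paired group's active-minus-inactive difference less the unpaired group's. I will analyze group, aperture and session jointly, correcting for multiple comparisons. I will also plot both apertures, since preference can come and go, although a significant Wednesday beside a nonsignificant Tuesday does not prove change.

I will log contacts with the earned lever as evidence of attraction only, and check correlations between sign-tracking and poking within groups. If counts start high and separate later, exploration remains an unproven explanation, because gradual learning could also account for the delay.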